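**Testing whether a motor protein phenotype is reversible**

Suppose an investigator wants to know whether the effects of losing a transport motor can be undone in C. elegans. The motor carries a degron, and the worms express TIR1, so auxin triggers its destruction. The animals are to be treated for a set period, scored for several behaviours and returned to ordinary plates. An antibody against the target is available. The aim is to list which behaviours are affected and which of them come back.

A list drawn up at auxin removal can record a behaviour as spared when it is about to fail. Removing auxin does not replace destroyed protein, and downstream functions can respond late. In adults depleted of kinesin-1, swimming can appear normal at removal and be strongly impaired a day later, even as slow crawling resolves. Prolonged shortage of the motor may be responsible, although lasting damage is also possible. Delayed failure is not established for other targets, and faster protein recovery or a less leaky TIR1 might change the outcome. The first three steps below are nevertheless cheap enough to be the default.

1. **Keep the pulse short.** At 1 mM K-NAA, kinesin-1 recovery can be partial after a 3-hour pulse, weaker after 10 hours and minimal after 24. Ten hours is preferable to 24 for letting crawling recover, though swimming can end up impaired after either. Very short pulses may end before any defect appears.

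2. **Follow every readout.** This step matters most. Transfer the worms to auxin-free plates. At removal and 24 and 48 hours later, blot the target and score all behaviours, including those that looked normal. Run age-matched untreated worms of the same strain and pulsed TIR1-only worms alongside.

3. **Check the controls and the blot.** If controls decline, first address ageing, leaky degradation or auxin toxicity. If the target stays low, regard washout as continued partial depletion, and try a shorter pulse or lower dose.

4. **Map onsets when needed.** Do this if the conclusion depends on timing, or if a readout worsens only in pulsed degron worms. Use continuous auxin for 1–24 hours at the intended life stage, since the order of failure can vary with stage. Stagger starts so that all groups are assayed within about an hour. Onset order should not be assumed to predict recovery.

A defect that returns to control levels is reversible, even if the protein has not fully returned. When the protein returns and nothing worsens, read washout as recovery, and when a defect outlasts its return, suspect lasting damage. While the protein remains low, do not call a defect irreversible.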